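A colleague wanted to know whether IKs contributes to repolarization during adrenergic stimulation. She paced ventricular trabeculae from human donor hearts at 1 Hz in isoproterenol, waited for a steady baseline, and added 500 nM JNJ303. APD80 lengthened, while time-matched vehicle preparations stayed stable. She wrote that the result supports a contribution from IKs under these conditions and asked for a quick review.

Her reading is reasonable. Prolongation by JNJ303 misleads in adult zebrafish, where the drug barely blocks Kv7.1/KCNE1 yet lengthens the action potential at 10 µM, probably through another target. There, crediting IKs requires a longer APD80 − APD25 and a stronger effect after IKr block. Her tissue is human, however, and JNJ303 blocks the human channel well at the submicromolar concentration she used. The species mismatch is absent, and her vehicle preparations account for drift. She can report the prolongation with its uncertainty and keep the conclusion as written.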